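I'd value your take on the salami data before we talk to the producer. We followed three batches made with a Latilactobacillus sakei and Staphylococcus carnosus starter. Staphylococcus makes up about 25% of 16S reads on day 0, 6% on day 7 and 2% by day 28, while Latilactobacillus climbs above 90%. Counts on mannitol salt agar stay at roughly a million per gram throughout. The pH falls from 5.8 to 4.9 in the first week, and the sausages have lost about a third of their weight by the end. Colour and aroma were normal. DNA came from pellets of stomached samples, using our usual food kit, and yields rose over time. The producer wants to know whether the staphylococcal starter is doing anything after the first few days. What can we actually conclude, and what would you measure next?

The staphylococci appear to survive throughout, but these data can't show whether they stay active. Their falling read share is most simply explained by Latilactobacillus multiplying around them, which fits the rising DNA yields. Drying concentrates cells about 1.5-fold, so flat counts could hide a small decline, though that is within plating error.

I'd tell the producer that this pattern is normal and gives no reason to drop the starter. Staphylococci grow little at pH 4.9, and much of their nitrate reduction happens early, but their enzymes can keep contributing to aroma and limiting rancidity. Normal colour and aroma don't prove that contribution, particularly if the cure contains nitrite.

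First, identify about 20 colonies per batch from early and late samples by MALDI-TOF, because mannitol salt agar also grows native staphylococci such as S. xylosus. If you have no plates or sausage left, run S. carnosus-specific qPCR on your existing DNA, remembering that it counts dead cells too.

The most useful experiment is to split three independent batches, making each with and without S. carnosus. Measure counts, nitrate, nitrite and colour on days 0, 3, 7 and 28, then volatiles such as 3-methylbutanal and hexanal on days 7 and 28, and finish with a blind triangle test. Differences that widen after day 7 would support a continuing contribution.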